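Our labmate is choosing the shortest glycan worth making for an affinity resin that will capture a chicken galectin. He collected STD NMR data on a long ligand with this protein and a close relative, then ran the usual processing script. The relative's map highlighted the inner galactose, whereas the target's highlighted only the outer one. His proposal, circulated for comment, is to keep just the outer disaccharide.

Trimming on this evidence could remove the main binding residue. Chemical exchange can flatten a contacting galactose's signals so completely that STD misses it, leaving the outer one to score 100%. He should first superimpose each galectin's unfiltered off-resonance spectrum on a matched spectrum of the glycan alone. If the target selectively and severely broadens the inner galactose, he should replace its numerical map with a description covering both broadening and STD. Both galactoses would then count as probable participants, and both should stay on the resin until shorter ligands have been tested.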